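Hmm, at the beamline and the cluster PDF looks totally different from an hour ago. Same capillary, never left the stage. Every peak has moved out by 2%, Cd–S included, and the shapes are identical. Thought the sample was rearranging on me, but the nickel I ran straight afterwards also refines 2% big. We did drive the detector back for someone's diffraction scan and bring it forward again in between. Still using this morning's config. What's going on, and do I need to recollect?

Almost certainly the detector didn't return to the same position, so this morning's config has the wrong distance. Nickel expanding by the same 2% clears your sample, and you shouldn't need to recollect.

If the detector is farther away than the config assumes, the rings land at larger radii, Q comes out too high and distances shrink. Yours have grown, so it is about 2% closer, or roughly 4 mm at a 200 mm distance. Compare the motor readback with this morning's, although backlash or lost steps may not show there.

Leave the detector where it is and recalibrate from the nickel you just ran. Keep the wavelength fixed and refine distance, beam centre and tilts, then save a new config. Check the beamstop mask, reintegrate everything taken since the move and regenerate the PDFs. Nickel should return to about 3.524 Å, and the cluster PDF should overlay the earlier one. Don't just rescale r, because the error isn't exactly linear at high angles.

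Keep the old config for the earlier data, including backgrounds. It's worth taking a fresh empty capillary measurement now, since air scatter and shadowing can shift with the detector. You'd only need to repeat sample scans if the detector moved during an exposure or sat at a position you can't calibrate.

If the distance proves unchanged, ask whether the energy was altered for that diffraction scan. An energy 2% higher would give nearly the same stretch, and the monochromator log will settle it. Fitting distance and wavelength together from one image is unreliable because they are strongly correlated, so use calibrant images at two positions with a known separation if doubt remains.

From here on, run a quick nickel after every detector move and record which config belongs to which scans.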